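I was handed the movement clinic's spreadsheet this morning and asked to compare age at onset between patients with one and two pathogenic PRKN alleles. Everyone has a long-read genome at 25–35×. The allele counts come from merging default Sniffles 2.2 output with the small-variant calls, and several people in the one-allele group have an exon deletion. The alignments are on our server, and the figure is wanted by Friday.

My comparison depends on those counts, and I can't yet trust the ones. Sniffles filters events over 50 kb by coverage, so it can keep someone's smaller deletion and discard their larger one. Misfiled biallelic patients would probably make the carriers' onset look too early.

I'll mark every single-variant patient as undetermined and plot binned depth through PRKN with a few megabases of flank, choosing bins that look steady in normal regions. Relative to the diploid baseline, 0.5 suggests a deletion, 1.5 a duplication and 2 a triplication.

Next I'll rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and inspect depth and junction reads for each extra call. That may restore deletions. For big gains I'll rely on the plots, because even realigning may not produce a call with the right boundaries.

Pairs need phasing by reads or optical maps before I count them as biallelic. Carriers need normal dosage at the remaining exons and no credible second call. There is no established miss rate that I could adjust for, so I'll check each person before comparing ages.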